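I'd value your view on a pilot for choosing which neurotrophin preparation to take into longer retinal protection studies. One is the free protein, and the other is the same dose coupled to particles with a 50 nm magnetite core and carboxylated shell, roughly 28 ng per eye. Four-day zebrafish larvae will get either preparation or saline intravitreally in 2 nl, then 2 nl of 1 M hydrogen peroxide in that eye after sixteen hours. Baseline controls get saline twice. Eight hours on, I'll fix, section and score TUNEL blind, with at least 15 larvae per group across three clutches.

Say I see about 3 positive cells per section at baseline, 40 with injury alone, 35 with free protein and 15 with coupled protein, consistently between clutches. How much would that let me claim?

Let's start with what differs between our two treated eyes: one contains magnetite, which can decompose peroxide or turn it into radicals. Radical production is weak at neutral pH and would add damage, so scavenging is the version that could fool us. We inject 2 nmol of peroxide. Taking the 28 ng as particle mass, we have at most about 0.4 nmol of iron, with only a few percent on the surface of a 50 nm core. Each surface site would need roughly a hundred turnovers to halve the dose, within the seconds to minutes that peroxide takes to reach the retina. Coated magnetite is unlikely to be that fast. If 28 ng means protein and the carrier mass is much greater, we should redo that sum.

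Next, the carboxylated shell can bind proteins but barely reacts with peroxide. Coupling may inactivate some neurotrophin while slowing its clearance during our sixteen-hour wait, and both are fair parts of the comparison. Saline, anaesthesia and two punctures are shared across groups, and a baseline of 3 cells says they do little harm.

Could the particles hide TUNEL signal? Iron oxide absorbs light, but only where it sits, so it would have to obscure over half the positive nuclei, which would mean conspicuous deposits. Fixation, sectioning and washing leave no meaningful peroxide to disturb the labelling.

So we could claim that coupled protein, given as a pretreatment, reduces acute retinal cell death more than the same dose of free protein. It removes 25 of the 37 excess positive cells, about two thirds, against 5 for free protein, which may be no real effect. That justifies taking it forward. We haven't yet shown longer retention, dependence on neurotrophin signalling, lasting survival or preserved vision, so the longer study should include bare particles, later cell counts and a functional test.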